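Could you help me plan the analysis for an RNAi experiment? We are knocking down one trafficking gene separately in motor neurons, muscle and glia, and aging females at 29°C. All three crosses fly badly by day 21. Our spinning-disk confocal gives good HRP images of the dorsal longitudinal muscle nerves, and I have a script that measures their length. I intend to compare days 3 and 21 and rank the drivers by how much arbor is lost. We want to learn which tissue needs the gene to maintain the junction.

Rank the drivers by loss of synaptic markers from boutons. HRP shows membrane, which can persist or extend as synapses decay. Knockdowns can shorten or lengthen an arbor, and need not match a mutant allele of the same gene. Your ranking could therefore put a badly affected cross last simply because its branches grew.

1. Pilot each cross alongside a control carrying the same driver in a matched background. The evidence for this approach rests on small samples, so establish direction and effect size before choosing animal numbers.

2. Score flight on days 3 and 21, and dissect at both ages.

3. Label HRP together with Synapsin for the presynaptic side and dPak for the postsynaptic side. Leave the primary antibodies on for 48 hours at 4°C. Adding these markers is the change that matters most.

4. Collect thirty 1 µm slices from the anterior surface of fiber D. A point scanner at 63× with 2.5× zoom gives a suitable field. On your spinning disk, choose a comparable area and keep it constant, because length depends on sampled volume.

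5. Trace branches and select boutons using HRP alone, so that boutons lacking markers still get counted.

6. Set thresholds on young controls and lock them. For each animal and marker, compute 100 × positive boutons / all boutons. These are your primary outcomes.

7. Compute density as 1,000 × boutons / length in µm. Give raw counts beside it, since extra length lowers density without any bouton loss.

8. Fit genotype, age and their interaction for each knockdown and its control, allowing length to move either way. Controls can themselves elongate with age.

A tissue is implicated when its knockdown loses markers faster than its control, whatever the arbor does. Read that result alongside flight, because staining cannot by itself establish that transmission has failed.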